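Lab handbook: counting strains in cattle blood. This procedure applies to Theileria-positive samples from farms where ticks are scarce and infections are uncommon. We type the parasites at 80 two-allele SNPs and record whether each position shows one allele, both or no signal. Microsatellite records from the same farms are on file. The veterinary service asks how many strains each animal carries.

1. In THE REAL McCOIL's categorical method, set maxCOI to the highest strain count the microsatellites credibly support. Generous caps can give single-strain samples very high estimates despite no heterozygous calls.
2. Keep the starting value, M0, within that cap, because high starts may converge poorly.
3. Inspect samples with many missing or minor-allele calls, because they are most vulnerable.
4. Rerun with other caps, since the evidence comes from malaria simulations. Treat jumps in homozygous samples as artifacts, and raise the cap only when heterozygosity supports more strains.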